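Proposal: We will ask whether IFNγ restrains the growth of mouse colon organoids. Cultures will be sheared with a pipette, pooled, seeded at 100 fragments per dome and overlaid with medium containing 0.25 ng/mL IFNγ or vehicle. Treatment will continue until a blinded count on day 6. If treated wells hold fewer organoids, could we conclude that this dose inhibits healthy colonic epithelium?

Review: The claim concerns healthy tissue, yet the test begins on tissue torn apart moments earlier. Cells react quickly to preparation, and their reaction is easily credited to their ordinary biology. Tissue dissociated for RNA sequencing switches on stress genes even on ice, and these can be misread as native expression.

Here, shearing may leave fragments briefly vulnerable to a dose they would otherwise tolerate, exaggerating inhibition. Vehicle wells cannot correct for harm that requires injury and cytokine together.

In mouse small-intestinal organoids, this dose reduces establishment when given immediately, but not after 90 minutes of recovery. For colon that is only a suspicion, so please pilot immediate dosing against 90 minutes and 24 hours in cytokine-free medium, each with its own vehicle. Loss confined to immediate dosing would indicate injury-dependent toxicity. Base the growth claim on recovered cultures, and stop exposure at about four days, because five can deplete stem cells in small-intestinal cultures.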